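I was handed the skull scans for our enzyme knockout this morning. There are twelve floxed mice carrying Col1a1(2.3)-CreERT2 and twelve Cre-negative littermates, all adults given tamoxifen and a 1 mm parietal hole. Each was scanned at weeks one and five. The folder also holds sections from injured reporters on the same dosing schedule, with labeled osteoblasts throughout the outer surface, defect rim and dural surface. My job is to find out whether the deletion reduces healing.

Before I use total bone volume, I should ask whether much of the repair comes from cells that escaped deletion. That happens with SMA-CreERT2, which barely touches the dural side, the source of well over half the new bone. Normal growth there can mask a deficit elsewhere, and I would then need to trace the three sites individually on sections.

Here, though, I have a broad osteoblast driver, and the reporters show recombination at all three sites under our actual dosing. There is no large untargeted source of bone to dilute the effect. Ordinary microCT suits the question.

I will place an identical region over each defect and its margins, apply one threshold, and extract bone volume and open defect area with the genotypes concealed. Then I will compare the change from week one to week five between groups, treating the mouse as the unit and reporting differences with confidence intervals. I see no reason to order extra tracing, so I can start on the scans today.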